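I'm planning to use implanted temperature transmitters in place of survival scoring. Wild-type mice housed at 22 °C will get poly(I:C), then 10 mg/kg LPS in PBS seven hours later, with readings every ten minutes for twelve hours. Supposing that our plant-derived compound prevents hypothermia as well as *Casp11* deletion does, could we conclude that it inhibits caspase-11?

You'd be reasoning backwards from a shared effect to a shared target. That fails when the effect takes two inputs, since withdrawing either abolishes it, however precisely you measure. Cooling after LPS may take both TLR4 and caspase-11, so you could mislabel a TLR4 antagonist.

For lethality, TLR4 can remain essential despite poly(I:C) priming until about 25 mg/kg, judging from one colony, and at that dose most *Casp11*−/− mice succumb too. I suspect temperature has a similar dependence, but it needs checking. Pilot around 25 mg/kg in primed wild types and both knockouts, recording past 48 hours with humane endpoints. Look for the lowest dose at which *Tlr4*−/− mice reliably cool and reach endpoint while *Casp11*−/− mice do measurably better. Then test whether your compound still helps *Tlr4*−/− mice, and confirm the target with purified enzyme.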